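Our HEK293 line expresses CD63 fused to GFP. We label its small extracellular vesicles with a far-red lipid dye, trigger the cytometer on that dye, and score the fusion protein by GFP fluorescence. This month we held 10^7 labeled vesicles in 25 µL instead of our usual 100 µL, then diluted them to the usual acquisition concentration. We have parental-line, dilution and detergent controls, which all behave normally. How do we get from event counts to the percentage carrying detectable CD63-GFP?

Suppose the instrument detects N vesicles, of which a fraction f carry the marker. If a fraction q of those carriers are bright enough to cross the gate, then, neglecting background:

Positive events = N × f × q.

Dividing by N gives a measured fraction of f × q. Holding volume therefore matters if it changes q.

When the signal comes from antibody binding in suspension, it can. Shrinking the reaction at fixed antibody concentration and vesicle number can cut apparent CD63 positivity about fourfold, even with antibody in calculated excess. Such an assay needs volume and vesicle input tested for each marker.

Here, however, the signal comes from GFP, which the cells attached to CD63 before the vesicles were released. There is no antibody binding step for the smaller volume to impair, and the acquisition concentration is unchanged.

Proceed as usual. Set the GFP gate on dye-labeled parental vesicles and calculate:

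Percentage positive = 100 × GFP-positive, dye-positive events / all dye-positive events.

Report this as the percentage with detectable CD63-GFP. No volume series is needed.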